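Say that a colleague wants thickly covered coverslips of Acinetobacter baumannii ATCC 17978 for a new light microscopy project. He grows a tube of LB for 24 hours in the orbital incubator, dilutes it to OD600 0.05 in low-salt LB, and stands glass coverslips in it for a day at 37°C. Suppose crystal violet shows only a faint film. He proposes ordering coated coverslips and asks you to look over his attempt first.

Concluding that this strain grows poorly on plain glass would be premature. His inoculum came from a shaken culture, and this organism lays down much more stainable biofilm on glass in 24 hours when its starter has been kept still. Hitting the right OD does not make up for that, since the difference survives dilution to equal density.

He should grow the next starter in LB for 24 hours at 37°C with no agitation, then dilute it directly to OD600 0.05 in low-salt LB. The volume to transfer is 0.05 times the final volume, divided by the starter's OD600. Each 18 × 18 mm coverslip should stand upright in 3 mL in a 12-well plate for 24 hours at 37°C, followed by his usual staining.

The starter's medium, tube, volume, age and mixing should be the same for every imaging session, and any treated and untreated coverslips he compares must share one starter condition. He should hold off on the order and repeat the preparation on plain glass from an unshaken tube.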